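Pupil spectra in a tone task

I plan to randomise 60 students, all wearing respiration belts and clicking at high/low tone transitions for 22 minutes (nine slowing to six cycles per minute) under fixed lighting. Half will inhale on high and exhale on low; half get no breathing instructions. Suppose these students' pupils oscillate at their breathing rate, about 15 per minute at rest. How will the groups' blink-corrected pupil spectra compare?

If the pupil follows breathing, each group's spectrum should reflect its own respiratory rate. Nine slowing to six cycles per minute corresponds to 0.15 falling to 0.10 Hz, while resting breathing at 15 per minute corresponds to 0.25 Hz.

The contrast would shrink if controls spontaneously breathed in time with the tones. To erase it, however, many would have to roughly halve their breathing rate and sustain that without instruction. Rhythmic sounds can nudge breathing, but mostly towards nearby rates. A likelier adjustment is one breath per tone, or 18 slowing to 12 per minute, which still lies outside the guided band. The belts would reveal the occasional student who does adopt the slow pace.

Tone transitions and clicks may also evoke dilations. With roughly equal tone lengths, these occur twice per cycle, at 0.30 falling to 0.20 Hz. They overlap the controls' breathing band and could soften the difference there, but they are shared by both groups and should add little at the guided frequencies.

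The instructed group should therefore show more pupil power at about 0.10 to 0.15 Hz, with a peak that moves downward as the pace slows and appears spread out in a whole-session spectrum. Controls should show a broader, probably lower bump near 0.25 Hz, because spontaneous rates vary within and between people. Both spectra will sit on a background that rises towards low frequencies, and both may contain some task-related power at 0.20 to 0.30 Hz.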